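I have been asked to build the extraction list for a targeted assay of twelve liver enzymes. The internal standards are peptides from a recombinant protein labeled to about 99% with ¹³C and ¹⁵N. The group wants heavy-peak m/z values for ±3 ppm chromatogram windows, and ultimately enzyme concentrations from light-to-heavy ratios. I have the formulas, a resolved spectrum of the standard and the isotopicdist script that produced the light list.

My concentrations depend on those windows landing on the heavy peaks. If I merely edit the script's abundances, the predicted positions could be out by 5 ppm or more. A window would then clip or miss the standard, inflating the light-to-heavy ratio even with a perfectly calibrated instrument.

I will therefore generate the heavy centroids directly with emass. There is little evidence on the size or direction of the isotopicdist error, so subtracting an offset would be guesswork.

For each peptide, I will calculate the all-heavy mass myself as the light monoisotopic mass + 1.0033548 × carbon count + 0.9970349 × nitrogen count. My 100% simulation must agree to much better than 1 ppm. At 99%, its mean mass must equal the sum of the abundance-weighted atomic masses.

Then I can convert with m/z = (M + 1.007276z)/z and compare against the standard's spectrum. If a gap of several ppm appears, I will recheck the calculation before requesting recalibration or widening any window.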